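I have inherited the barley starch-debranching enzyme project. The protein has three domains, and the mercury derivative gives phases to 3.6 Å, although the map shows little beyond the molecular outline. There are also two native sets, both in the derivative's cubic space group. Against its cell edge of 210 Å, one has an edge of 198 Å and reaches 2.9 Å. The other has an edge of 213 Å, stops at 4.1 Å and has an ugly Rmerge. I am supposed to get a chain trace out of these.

The 2.9 Å set is tempting, but shrinking nearly 6% may have moved its domains, which one rigid operator cannot correct. I'll therefore run cross-crystal averaging with the 213 Å crystal first, despite its statistics, starting from a near-identity operator and a rough mask. Then I'll cut out each domain's improved density and use the pieces as separate molecular-replacement models against the 2.9 Å data. The evidence for this order is thin, so I'll check that connectivity really improves before moving on.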